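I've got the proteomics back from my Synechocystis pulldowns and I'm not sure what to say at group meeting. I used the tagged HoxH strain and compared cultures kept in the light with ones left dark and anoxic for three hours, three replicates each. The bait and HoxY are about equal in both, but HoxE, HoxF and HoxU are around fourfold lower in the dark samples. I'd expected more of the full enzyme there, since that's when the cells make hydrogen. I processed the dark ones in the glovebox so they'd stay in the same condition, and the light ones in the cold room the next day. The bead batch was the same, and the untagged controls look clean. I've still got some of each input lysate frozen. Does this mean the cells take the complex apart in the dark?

Not yet. It might, but the dark samples were also the ones processed in the glovebox, so you can't separate biology from handling. My first suspicion is that the complex came apart during the pulldown. Unless the box is chilled, those samples were much warmer, and HoxEFU is a module that can separate from HoxYH. Check the box gas too. Many boxes run on a few percent hydrogen, which is a substrate for Hox, and reducing a complex may loosen its subunit contacts even while its cofactors are protected. That is only a possibility for Hox, so it needs testing. Equal HoxH and HoxY shows that capture worked, and clean controls show specificity, but neither shows that HoxEFU stayed on.

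I'd work through it in this order:

1. Check the frozen inputs by western or proteomics. If HoxEFU is already fourfold lower in the dark lysates, look at abundance, degradation or extraction. If it's equal, the difference is in association, either in the cells or afterwards.

2. Split each remaining lysate and do cold and room temperature pulldowns side by side, with identical wash times. Loss from warm light samples would show that handling is enough to explain it. Keep the unbound fractions and washes to see where HoxEFU goes. A dark sample that stays low is less informative, since it may have dissociated before freezing.

3. Repeat with fresh light and dark cultures, splitting each between the glovebox and the bench on the same day, all at 4 °C with matched lysis and buffers. Use chilled blocks in the box. This tests the atmosphere separately from temperature. If HoxEFU is low only in the box, try sealed tubes under pure nitrogen to see whether hydrogen is responsible.

4. If the difference follows the culture condition, crosslink cells before lysis, starting around 0.5% formaldehyde for 10 minutes while still under their light or dark conditions. Lower HoxEFU recovery there would be good evidence for disassembly in the cell. Measure hydrogen production too, to confirm the dark cultures responded.

At group meeting, plot each subunit normalised to HoxH, showing all replicates, and say: "HoxEFU recovery is fourfold lower in the dark samples, while HoxYH is unchanged. Those were also processed differently, so I'm testing whether the loss happens in the cells or during purification."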